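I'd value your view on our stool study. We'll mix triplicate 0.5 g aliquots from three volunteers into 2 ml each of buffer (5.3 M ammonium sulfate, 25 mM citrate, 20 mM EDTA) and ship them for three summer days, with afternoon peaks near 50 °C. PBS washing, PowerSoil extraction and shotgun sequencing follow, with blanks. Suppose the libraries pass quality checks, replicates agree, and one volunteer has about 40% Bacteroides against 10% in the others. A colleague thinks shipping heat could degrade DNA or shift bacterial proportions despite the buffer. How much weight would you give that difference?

I'll start with the size of artefact required. Moving from 10% to 40% means a sixfold change in Bacteroides relative to everything else, and it would have to affect the volunteers differently despite identical handling.

Could anything grow that much? Half a gram of stool adds roughly 0.4 ml of water to 2 ml of buffer, leaving about 85% of the original strength. Even if the nominal 5.3 M is really a saturated solution nearer 4 M, I still get well over 3 M ammonium sulfate. The artefact needs two or three doublings, and gut bacteria dispersed in that much salt should manage essentially none.

Could DNA be selectively destroyed instead? Each tube holds 40 micromoles of EDTA and 50 of citrate, against very roughly 50 to 100 of stool calcium and magnesium. Chelation might therefore be stretched, but much of that metal is insoluble, and the salt independently suppresses nucleases without being consumed. Heat also accelerates depurination. Assuming mildly acidic conditions and twelve hours in total near 50 °C, a rough rate of one event per hundred million purines per second gives one lesion every several kilobases. Library inserts are only a few hundred bases, so most templates remain usable, and that damage has little preference for genus.

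I also wonder whether heated cells could leak DNA that the PBS wash then discards. Replicates would share that bias, so their agreement doesn't exclude it. But creating this gap would require selectively losing over 80% of Bacteroides DNA from two volunteers while sparing the third. A modest bias shared by all three is far more plausible.

I would give the difference substantial weight. Both 10% and 40% are ordinary human values, and shipping heat is very unlikely to explain the gap. The exact percentages depend on the method, but that volunteer's sample most likely did contain a much higher proportion of Bacteroides.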